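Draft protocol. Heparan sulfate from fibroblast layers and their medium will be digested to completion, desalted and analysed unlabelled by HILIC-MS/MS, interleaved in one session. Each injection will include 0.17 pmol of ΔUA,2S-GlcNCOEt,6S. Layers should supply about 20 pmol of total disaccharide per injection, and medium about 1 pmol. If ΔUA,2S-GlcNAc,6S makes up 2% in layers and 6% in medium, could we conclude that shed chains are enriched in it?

Comments. Instrument drift is an obvious concern, but interleaving spreads it over both groups. The groups do, however, differ greatly in amount while receiving equal doses of a reference that nearly duplicates one analyte. Any signal from that dose weighs more heavily in the smaller sample, so a difference in quantity can pose as a difference in composition.

The standard here is one CH₂ from the disaccharide of interest. At a true 2%, medium would supply just 0.02 pmol, and background worth about 0.04 pmol would produce the whole apparent enrichment while barely shifting the layers.

The conclusion therefore wouldn't yet follow. This internal standard can set the floor for ΔUA,2S-GlcNAc,6S near 0.25 pmol, about ten times an amount at which the other seven are measurable. An impurity is one plausible cause, and the size may vary with lot and instrument. Add these steps:

1. Before concentrated standards, inject solvent and replicate spike-only blanks, extracting every analyte's transitions.
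2. Vary the spike to identify background that scales with it, then use the smallest precise dose in all samples and calibrants.
3. Include several calibrants between 0.025 and 0.25 pmol. Estimate the quantification limit as 10s/slope, where s is the standard deviation of the spiked blanks' area ratio.
4. Dilute a layer digest twentyfold at constant spike. A rising share suggests background.
5. Claim enrichment only if it survives blank correction with amounts above that limit, collecting more medium if necessary.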